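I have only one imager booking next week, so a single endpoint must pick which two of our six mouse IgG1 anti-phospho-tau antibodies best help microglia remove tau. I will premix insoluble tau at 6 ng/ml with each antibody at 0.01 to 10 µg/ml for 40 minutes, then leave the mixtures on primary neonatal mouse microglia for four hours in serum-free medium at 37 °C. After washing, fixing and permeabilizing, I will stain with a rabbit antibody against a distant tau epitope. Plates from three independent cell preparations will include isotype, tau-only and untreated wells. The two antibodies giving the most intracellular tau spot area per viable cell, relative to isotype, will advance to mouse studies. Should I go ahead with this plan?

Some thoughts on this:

The tau visible inside a microglial cell at four hours is the amount taken up minus the amount already degraded or released. Internalized immune complexes can reach lysosomes within an hour, so four hours allows appreciable loss of the detection epitope. An antibody that promotes rapid uptake and destruction could leave few spots, while one that delivers tau to compartments where it persists could leave many. At only 6 ng/ml, the supply is small and may not saturate degradation. Normalizing to isotype cannot correct this, because the fate of the cargo may differ among antibodies.

Competition with the detection antibody could also conceal tau, but a rabbit antibody against a distant epitope makes direct masking unlikely. Untreated and tau-only wells will show whether the staining rises above background.

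Surface-bound complexes could resemble internal spots, since staining after permeabilization reveals both, and washing does not remove everything held by Fc receptors. Much of that material should be internalized at 37 °C, so this is a lesser concern, although it would again reward retention. Differences in Fc class or cell survival are unlikely to drive the ranking, because all six antibodies are mouse IgG1 and the signal is expressed per viable cell.

The main ambiguity is therefore between accumulation and removal. Repeating the same endpoint in three preparations would make it more precise without resolving it. Tau that has actually been destroyed, however, is missing from both the cells and the medium, and that can be measured without an imager.

The plan should not go ahead with spot area as the deciding measure. Keep the booking, but run matched wells and measure total tau remaining in medium plus cell lysate with a sensitive immunoassay, after dissociating aggregates and bound antibody, against cell-free wells given the same mixtures. Advance the two antibodies producing the greatest loss relative to isotype, using the images as evidence of uptake. The ambiguity is certain, and the risk that it changes the winners is substantial.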